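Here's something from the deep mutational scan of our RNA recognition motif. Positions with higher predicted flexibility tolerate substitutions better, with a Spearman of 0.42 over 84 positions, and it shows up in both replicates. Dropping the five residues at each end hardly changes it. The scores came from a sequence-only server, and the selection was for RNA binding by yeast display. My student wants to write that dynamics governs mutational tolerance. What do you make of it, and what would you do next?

The association looks real, but my bet is that burial explains much of it. Sequence-based predictors tend to call hydrophobic stretches rigid and polar loops flexible, and buried residues tolerate substitution poorly because of packing. Your checks argue against noise and end effects, but leave that explanation intact.

I would do the following:

- Get relative solvent accessibility, contact number and secondary structure from a structure or AlphaFold model. Start with a partial Spearman correlation controlling for accessibility, then see whether flexibility adds anything to a regression containing all three.
- Mark the RNA contacts, especially RNP1, RNP2 and binding loops, and repeat without them. Flexible but intolerant positions may be your most interesting ones.
- Bootstrap in blocks of about five residues for confidence intervals, because neighbours are not independent.
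- Separate binding from surface expression, using an expression-tag sort of the same library if you lack those data. Lost binding can simply mean less folded protein on the cell.

If flexibility survives those controls, backbone nitrogen-15 relaxation would test whether the positions actually move, although it would still not establish causation.

For now, your student can write: “Predicted flexibility was moderately correlated with substitution tolerance in an RNA-binding selection (Spearman's rho = 0.42, 84 positions), which may partly reflect residue burial.”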